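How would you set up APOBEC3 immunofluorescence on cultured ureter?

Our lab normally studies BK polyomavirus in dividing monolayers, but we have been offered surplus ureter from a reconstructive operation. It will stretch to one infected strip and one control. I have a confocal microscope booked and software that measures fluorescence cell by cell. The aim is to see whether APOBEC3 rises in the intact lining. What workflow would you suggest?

Most people would fix within a week and measure the cells positive for large T antigen. Both choices hide induction. Intact urothelium can express viral proteins widely for a while without appreciable APOBEC3, even a fortnight in. Staining emerges with cytopathic change, mainly in virus-negative cells surrounding those being shed.

Keep both strips until around day 21, co-label for virus and APOBEC3, and give those surrounding cells their own category when comparing with the control. The date is only lightly tested, so confirm that VP1-positive cells are leaving the surface before concluding that nothing was induced.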